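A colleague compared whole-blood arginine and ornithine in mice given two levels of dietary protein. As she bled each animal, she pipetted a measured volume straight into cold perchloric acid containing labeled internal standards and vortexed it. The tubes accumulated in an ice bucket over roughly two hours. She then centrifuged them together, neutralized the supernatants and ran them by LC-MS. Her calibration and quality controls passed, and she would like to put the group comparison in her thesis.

Keep the measurements and compare the diets as planned. Spinning these tubes as one batch was appropriate.

Batching becomes risky when untreated mouse blood waits for separation. Arginine can then fall steeply while ornithine climbs, despite chilling and a clean draw. Arginase is the probable explanation, although how often this happens has not been established. For a plasma assay, each tube would have needed immediate centrifugation, followed by rapid freezing of the plasma.

Here, however, each sample was mixed with perchloric acid as it was taken. The acid denatures and precipitates proteins, including arginase from both cells and plasma. What sat in the bucket was a quenched extract with no working enzyme to consume arginine.

She should calculate concentrations from the internal standards, account for dilution in the usual way, and show each mouse alongside the estimated diet difference and its confidence interval. The thesis should label the values as whole-blood concentrations, since the extracts include the contents of blood cells. Nothing in this handling requires her to repeat the work.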